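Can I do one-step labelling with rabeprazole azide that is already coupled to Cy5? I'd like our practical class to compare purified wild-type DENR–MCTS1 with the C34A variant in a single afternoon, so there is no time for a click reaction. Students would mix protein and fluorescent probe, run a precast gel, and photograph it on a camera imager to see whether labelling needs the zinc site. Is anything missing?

The band your students photograph is dye tethered to a zinc-site cysteine through a disulfide. Other thiols in the complex are suspected of pulling that tether off or moving it, so simply mixing protein and probe risks a feeble band and a glowing partner.

What's missing is N-ethylmaleimide (NEM). Adding it first sounds self-defeating, but it mostly spares zinc-coordinated cysteines, which go on to bind the probe. In the two-step version, having 1 mM or more present makes DENR visibly stronger and sharper, though the gain hasn't been quantified.

For your pre-clicked reagent, treat the complex with 20 mM NEM for 10 minutes at room temperature. Leave it in, add probe to 1 µM, and label for 2.5 minutes. Use non-reducing loading buffer, and don't let tubes wait around, as NEM eventually frees the zinc. Expect a distinct wild-type band and almost nothing from C34A.

Pretreatment works, but it may be no better than simultaneous addition or a rapid quench. Rehearse all three beside untreated complex, with dye-only controls. Give the class an early addition if it looks brighter and cleaner, and the rapid quench if not.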